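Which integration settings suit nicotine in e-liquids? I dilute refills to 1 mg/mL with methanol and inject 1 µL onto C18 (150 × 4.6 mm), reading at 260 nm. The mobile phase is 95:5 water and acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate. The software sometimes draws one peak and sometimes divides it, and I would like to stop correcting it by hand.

What stands out is methanol as the diluent with only 5 mM hexafluorophosphate to retain the nicotine. That combination can make the actual peak shape fluctuate, even though 1 µL is far below normal injection limits. Your software is probably following real changes, which smoothing would merely hide.

Dilute the refills and standards with mobile phase, and bring the aqueous salt concentration up to 20 mM. If your procedure locks in both the diluent and the eluent, use a 0.5 µL injection. Should the extra salt make runs too long, raise the temperature or acetonitrile slightly.

Before touching the integrator, stack about six raw traces from your highest-concentration vial, injected as you normally would. Look for repeatable width and tailing, with no shoulders coming and going. If variation remains, compare diluents at equal nicotine load, then alter volume at fixed mass to separate solvent effects from overloading. Where stability begins between 5 and 20 mM has not been established, so repeat this check before ever trimming the salt.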